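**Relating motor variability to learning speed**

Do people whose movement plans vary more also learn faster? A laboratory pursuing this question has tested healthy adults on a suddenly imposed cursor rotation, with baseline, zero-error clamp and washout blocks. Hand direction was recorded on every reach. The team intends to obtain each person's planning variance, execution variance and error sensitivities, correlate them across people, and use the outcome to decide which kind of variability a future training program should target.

The natural first attempt is to correlate parameters from constant-noise two-rate fits. Those inputs are suspect even when the learning curves match. Fast planning noise appears to scale with the fast state, so a constant-noise fit can miss most of it and exaggerate execution noise. Since the fast state itself depends on learning rate, this bias could distort the correlation being sought. Settle the noise structure first.

Begin with slow and fast states x, hand direction y and needed compensation u:

```
y = cᵀx + v;  c = [1, 1]ᵀ;  Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
Feedback: F = A − bcᵀ, g = (q−1)b
Clamp: F = A, g = qb, u = 0
```

Estimate the noise terms, diagonal retentions A, sensitivities b and anticipated execution fraction q (within zero to one) by maximizing each individual's Kalman likelihood:

```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
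K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Here m and P are the predicted state mean and covariance. Replace x_f² with m_f² + P_ff, and zero K on lost trials.

Then obtain AIC for this model and for κ = 0 versions with execution variance σ² or σ² + λ²(previous error)². For a clearer distinction, subtract noise-free trajectories from the observations instead of using innovations. Track variance and lag-one autocovariance through windows of roughly 21 trials, average across individuals, and compare with matching analyses of each model's simulations. Lingering planning noise lifts early autocovariance. Error-dependent execution noise depresses it through corrections and implies a burst of washout variance. Evidence for scaling remains thin, making this check necessary.

If scaling wins, report σ², s², κ and q, and correlate sensitivities with σ² and trial-averaged fast planning variance. The latter may include re-aiming and depends on learning by construction. Before choosing a training target, simulate learners with unrelated noise and learning parameters under each model, then refit them to see how much correlation the analysis itself produces.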